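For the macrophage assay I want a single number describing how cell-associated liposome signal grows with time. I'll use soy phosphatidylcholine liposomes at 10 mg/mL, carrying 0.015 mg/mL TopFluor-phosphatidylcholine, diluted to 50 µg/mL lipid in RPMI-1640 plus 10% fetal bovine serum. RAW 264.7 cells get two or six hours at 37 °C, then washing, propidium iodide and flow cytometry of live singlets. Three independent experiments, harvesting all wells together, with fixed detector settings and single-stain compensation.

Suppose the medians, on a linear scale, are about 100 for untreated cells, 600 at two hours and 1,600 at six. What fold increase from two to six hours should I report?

Let's start with what the detector sees. Each median includes about 100 units of autofluorescence and instrument background, so the liposomes contribute roughly 500 at two hours and 1,500 at six. Dividing 1,600 by 600 gives 2.7, but leaves that constant background in both numbers.

Could we run out of liposomes? Assuming roughly 100 nm vesicles, 50 µg/mL gives about 4 × 10¹¹ per mL, or nearly a million per cell with half a million cells in a millilitre. Even a generous uptake of ten thousand per cell removes only about 1%. Our signal also grows by 250 units per hour over both intervals, so we see no sign of depletion or saturation.

Could the dye stop reporting proportionally? We have 0.15% label by weight, roughly one molecule in 800 lipids, whereas substantial self-quenching generally needs percent levels. Packing vesicles into lysosomes doesn't appreciably change that spacing within their membranes, and TopFluor's BODIPY fluorophore is largely insensitive to lysosomal pH. We therefore expect little distortion from quenching or dequenching.

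We might also wonder about label transferring to serum lipoproteins or being metabolised over six hours. Some of both is plausible, and surface-bound material contributes too. That would matter if we were counting intact, internalised liposomes, but we are measuring cell-associated fluorescence, which includes those contributions.

So we report a 3.0-fold increase in background-subtracted, cell-associated fluorescence from two to six hours, calculated as (1,600 − 100)/(600 − 100). We calculate that ratio within each experiment using its own untreated control, then give the geometric mean and spread of the three.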